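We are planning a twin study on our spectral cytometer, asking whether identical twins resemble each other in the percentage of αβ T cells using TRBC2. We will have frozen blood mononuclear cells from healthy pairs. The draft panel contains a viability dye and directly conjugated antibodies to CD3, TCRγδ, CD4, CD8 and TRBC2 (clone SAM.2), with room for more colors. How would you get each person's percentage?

Give one spare color to the anti-TRBC1 clone JOVI.1. A TRBC2 gate alone cannot distinguish true negatives from missed positives, even with good unmixing and a fluorescence-minus-one control.

With indirect staining, SAM.2 counts fewer cells than JX1.1. That evidence is limited, labs get differing results, and whether titrated, directly conjugated SAM.2 undercounts is unsettled, so test your own panel first.

Run several healthy donors, gating live, single CD3+TCRγδ− events, and confirm that the other antibodies do not weaken JOVI.1. Plot TRBC1 against TRBC2. You want two distinct clusters with few events positive for both or neither. Many double negatives beside a crisp TRBC1 cluster suggest missed TRBC2+ cells. In that case, compare reagents and take the one that separates best. Rescaling to the single-positive cells would leave bias.

If no pairing passes, your healthy twins allow you to report the TRBC1-negative fraction as inferred TRBC2, provided TRBC1 forms two clean peaks. Otherwise, lock the validated panel and divide each twin's TRBC2+ count by all their αβ T cells.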